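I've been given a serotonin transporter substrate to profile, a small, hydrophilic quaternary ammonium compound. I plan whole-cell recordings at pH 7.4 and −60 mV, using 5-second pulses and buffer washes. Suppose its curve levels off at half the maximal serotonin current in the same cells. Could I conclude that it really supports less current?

A low ceiling can be false when a compound slips through the bilayer and inhibits from behind. Lipophilic amines can do so as neutral bases, later returning to drag out the decay. Labs differ on this, so those compounds need checking at pH 5.5, with a jump into blocker that may remove their whole delay relative to serotonin.

That route depends on losing a proton, however, and a quaternary nitrogen has none to lose. My compound stays charged at any bath pH, so acid would have no neutral fraction to suppress. I'll keep pH 7.4 and the buffer washes, and report such a plateau as a lower maximal current under these ionic conditions.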